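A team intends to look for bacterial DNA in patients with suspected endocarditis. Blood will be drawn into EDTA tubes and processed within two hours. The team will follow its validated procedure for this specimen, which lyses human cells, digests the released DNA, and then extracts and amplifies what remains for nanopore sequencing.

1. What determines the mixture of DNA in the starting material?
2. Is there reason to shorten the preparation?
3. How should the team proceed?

**Answer 1.** DNA in a blood sample comes from the patient's white cells and from any microbes present. Bacteria are usually very scarce in circulating blood, so nearly all the DNA is human unless incubation first allows them to multiply.

**Answer 2.** No. Dropping the host-removal step makes sense for positive culture bottles, where growth has typically made about two thirds of the bases microbial. There, the best possible depletion adds only about 60% more microbial data, and MolYsis and QIAamp DNA Microbiome give at least one laboratory impure extracts with no usable sequence. Such broth is best started on direct QIAamp BiOstic Bacteremia extraction, with human reads removed by computer. These EDTA tubes, however, are never incubated. Without depletion, almost every read would come from the patient, and filtering afterwards could not win back the capacity spent on them.

**Answer 3.** The team should run its usual controls and purity checks, discard residual human reads during analysis, and deplete every sample by its validated procedure as planned.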